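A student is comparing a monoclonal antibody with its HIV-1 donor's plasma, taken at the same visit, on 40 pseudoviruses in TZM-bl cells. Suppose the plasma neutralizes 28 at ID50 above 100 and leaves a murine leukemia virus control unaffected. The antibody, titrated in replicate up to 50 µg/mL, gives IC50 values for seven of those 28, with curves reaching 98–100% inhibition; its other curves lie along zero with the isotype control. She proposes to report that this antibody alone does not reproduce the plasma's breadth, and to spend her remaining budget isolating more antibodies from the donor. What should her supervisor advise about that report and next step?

The claim rests on 21 viruses that the plasma neutralizes and the antibody does not, so I want to know whether either side of that gap could be artificial.

Could the plasma's breadth come from toxicity or antiretroviral drugs? The unaffected murine leukemia virus argues against toxicity and many drugs. Some HIV-specific inhibitors would spare that control, but they should act fairly uniformly on pseudoviruses sharing the usual backbone, and twelve fall below the threshold. Envelope-specific neutralization is the much likelier reading.

Could the antibody preparation be faulty? Seven essentially complete curves show that it works. The others lie with the isotype control in replicate, so I see no partial plateaus being hidden by an IC50 cutoff.

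Perhaps the donor simply has more of this antibody than was tested. Plasma contains roughly 10 to 20 mg/mL of IgG, which becomes 100 to 200 µg/mL at a hundredfold dilution. This one antibody would have to make up a quarter to a half of all circulating IgG just to match 50 µg/mL, where it still does nothing. That is implausible.

If it was expressed recombinantly, its constant region might differ from the native one, which can shift potency. Still, I would not expect that to turn 21 flat curves into neutralization at realistic concentrations. Limitations of TZM-bl cells also matter little, since both samples faced the same assay and her claim concerns that comparison.

The missing activity could come from broader relatives of this antibody or from unrelated specificities. Her wording allows both, and further isolation is a sensible way to find either, although recovery is never guaranteed.

I am confident the supervisor should approve the report, stating that the antibody neutralizes seven of the 28 plasma-sensitive viruses at up to 50 µg/mL, and let her go ahead with isolating more antibodies.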